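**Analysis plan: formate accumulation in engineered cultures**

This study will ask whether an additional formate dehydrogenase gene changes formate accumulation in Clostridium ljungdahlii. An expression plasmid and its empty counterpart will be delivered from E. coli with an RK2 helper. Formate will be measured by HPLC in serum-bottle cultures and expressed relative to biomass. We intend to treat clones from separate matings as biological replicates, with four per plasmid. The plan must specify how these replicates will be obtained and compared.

**Requirement for replication.** The comparison needs eight productive matings. Transconjugants usually arise at a few per million recipients, so a small mating can leave a replicate missing, and extra bottles of another clone cannot replace it.

**Conditions fixed in advance.** Every mating will use about 100 µL of concentrated mixture per plate, on rich, antibiotic-free agar poured roughly two weeks before. Plates will be well dried and anaerobic. Making agar in the week of the experiment and spreading the cells in a convenient millilitre would lose yield on both counts, because in this system fresh plates and large volumes each give fewer transconjugants from the same cells. Plates that are two days old count as fresh. Broth will not be substituted, as mating in liquid fails. The specified age and volume are working conditions and will not serve as cutoffs for excluding clones.

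**Procedure for each mating.**

1. Collect 40 mL of recipient at OD600 0.2–0.3, together with 40 mL of donor and 10 mL of helper at OD600 0.2–0.5.
2. Remove antibiotics and oxygen from the E. coli by washing, and bring them up in 100–200 µL of anaerobic medium.
3. Blend this suspension with the recipient pellet, dispersed in its own residual liquid.
4. Distribute the mixture over the aged plates in portions of about 100 µL.
5. Hold anaerobically at 37 °C for 12–20 hours, allowing complete drying.
6. Recover the cells and set them in selective medium containing 1.5% low-melting-point agarose at about 37 °C.

**Comparison.** One verified clone per mating will enter the assay. Replicate bottles will be averaged within each clone, and we will report the difference between the two plasmid groups in mean formate per unit biomass, with its confidence interval. The study calendar will begin with plate pouring, two weeks before the first mating.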